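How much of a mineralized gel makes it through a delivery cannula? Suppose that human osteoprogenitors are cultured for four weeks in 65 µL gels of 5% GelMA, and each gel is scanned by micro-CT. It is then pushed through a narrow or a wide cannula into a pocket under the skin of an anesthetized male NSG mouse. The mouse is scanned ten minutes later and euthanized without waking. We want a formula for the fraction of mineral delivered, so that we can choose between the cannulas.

The formula follows from accounting for the mineral between the two scans.

1. A scan assigns each voxel an attenuation, which a hydroxyapatite phantom converts into a mineral concentration. The mineral mass in a region is the sum of those concentrations multiplied by the voxel volume. Mass suits this question because squeezing a gel changes its shape without changing how much mineral it holds.

2. Call the mass before loading M0. Some mineral stays in the cannula or escapes at the incision, and only a fraction f reaches the pocket. The delivered mass is f × M0.

3. While the gel is in the animal, it gains a mass G through new deposition and loses a mass L through dissolution or clearance. The second scan therefore measures M1 = f × M0 + G − L.

4. Consider when G and L matter. Over weeks under mouse skin, these gels lose their mineral and form no bone unless BMP-2 is added at implantation. A ratio taken at two months would describe that biology and say little about the cannula.

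5. Here the second scan comes ten minutes after delivery, and the experiment ends there. Whether the slow fading reflects a shortage of growth factors or removal of the cultured mineral, neither has time to make a measurable difference. There is no time for appreciable deposition either. Both G and L are effectively zero.

6. The balance reduces to M1 = f × M0, which gives f = M1 / M0. The fraction lost during delivery is 1 − f.

The ordinary before-and-after ratio is therefore the right measure. Prepare the gels as planned, use the same acquisition settings and calibration for both scans, and include all the fragments in the pocket when summing M1. Calculate f for each gel, average it for each cannula, and choose the one that delivers the larger fraction.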